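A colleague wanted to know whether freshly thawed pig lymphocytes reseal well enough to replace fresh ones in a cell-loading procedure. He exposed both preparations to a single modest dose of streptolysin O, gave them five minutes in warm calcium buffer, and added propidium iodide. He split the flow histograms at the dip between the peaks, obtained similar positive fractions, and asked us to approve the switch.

Matching fractions can arise from equal repair, but also when partly sealed cells take up too little dye to cross the dip, or slow cells have time to finish. Approval is therefore premature.

He should compare the preparations over a toxin titration, chilling after one to two minutes of repair and staining afterward. He should then count all cells beyond the 99th percentile of each preparation's living no-toxin population.

Reports of this effect are inconsistent, so he should check his own overlays for a shoulder or a right-shifted dim peak.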